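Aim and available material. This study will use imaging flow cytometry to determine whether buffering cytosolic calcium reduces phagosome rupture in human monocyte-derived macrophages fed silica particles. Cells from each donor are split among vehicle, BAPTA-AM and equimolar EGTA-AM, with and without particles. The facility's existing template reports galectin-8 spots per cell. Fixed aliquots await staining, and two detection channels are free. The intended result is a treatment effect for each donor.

The existing template could report protection falsely, because BAPTA-AM can block Ca²⁺-dependent galectin-8 recruitment despite continuing rupture. We will therefore add a phagosome marker and galectin-3, whose recruitment withstands chelation, masking every channel independently. The primary endpoint will be mean galectin-3-positive phagosomes per cell with particles minus that without, compared between treatments within donors. Galectin-8 will be reported separately, and its presence on galectin-3-positive phagosomes will test the dependence, which is unestablished for silica. Because galectin-3 favours extensive damage, preloaded dextran release will assess small lesions and verify any apparent protection.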